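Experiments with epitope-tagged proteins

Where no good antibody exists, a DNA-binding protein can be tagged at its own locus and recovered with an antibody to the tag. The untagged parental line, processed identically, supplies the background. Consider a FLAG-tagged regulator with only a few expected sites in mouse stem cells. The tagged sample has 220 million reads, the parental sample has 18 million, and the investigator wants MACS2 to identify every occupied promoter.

The untagged sample plays the part of a shallow knockout. Leaving MACS2 to scale across this gap can forfeit around half the peaks that physically sampling the reads would reveal. Take five random tenths of the tagged library and call each against the parental sample. Then look for overlooked sites by relaxing the threshold to p = 0.001 and retaining candidates that consistently pass pairwise irreproducible discovery rate analysis at 0.01. The two lists should agree. This practice rests on little evidence, so check its benefit against a run using all reads.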